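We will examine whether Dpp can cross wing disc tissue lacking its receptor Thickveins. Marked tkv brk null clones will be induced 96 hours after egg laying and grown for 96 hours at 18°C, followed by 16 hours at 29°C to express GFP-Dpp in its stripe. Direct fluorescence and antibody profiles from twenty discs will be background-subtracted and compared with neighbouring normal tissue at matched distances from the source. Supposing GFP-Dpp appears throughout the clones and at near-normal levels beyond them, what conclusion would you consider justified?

Wing pouch cells lacking Thickveins normally upregulate Brinker and are eliminated. Removing brk as well lets them survive, providing a patch of receptor-free tissue in the path of Dpp. Four days at 18°C allows several divisions, during which dilution and turnover should remove nearly all inherited receptor. Because GFP-Dpp is switched on only afterwards, any signal in clones outside the source stripe must have arrived after the cells became mutant.

If movement required Thickveins to carry Dpp from cell to cell, fluorescence would fall sharply near the source-facing edge of each clone, leaving a dark interior and a shadow behind it. Dpp travelling around a small clone could fill in that shadow over 16 hours, so near-normal levels beyond the clone would be ambiguous alone. A detour cannot, however, explain ligand throughout the mutant territory. Comparing background-subtracted profiles at matched distances also accounts for the normal decline of the gradient.

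The justified conclusion is that GFP-Dpp can enter and cross tissue lacking Thickveins, so Thickveins-mediated transcytosis is not required for its spread under these conditions. Near-normal levels on the far side further suggest that this receptor is not a dominant sink for the expressed ligand over the width of a clone. The result fits extracellular movement, such as diffusion restricted by binding to glypicans, although it does not itself identify the mechanism.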